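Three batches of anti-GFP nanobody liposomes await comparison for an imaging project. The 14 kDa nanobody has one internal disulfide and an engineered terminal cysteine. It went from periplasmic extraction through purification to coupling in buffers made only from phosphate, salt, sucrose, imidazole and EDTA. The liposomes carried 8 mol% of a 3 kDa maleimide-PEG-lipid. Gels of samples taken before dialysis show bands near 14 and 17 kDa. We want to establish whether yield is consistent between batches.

Yield will be calculated by densitometry as the 17 kDa signal divided by the sum of the 14 and 17 kDa signals. Extra lipid anchors become a concern when a reductant such as TCEP opens a nanobody's internal disulfide before it meets a maleimide-rich surface. This protein was coupled without a reduction step, so that cause is absent, and the 3 kDa shift fits a single lipid. No screen of reaction conditions is needed. We will subtract background in each lane and report the three yields with their mean and range.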